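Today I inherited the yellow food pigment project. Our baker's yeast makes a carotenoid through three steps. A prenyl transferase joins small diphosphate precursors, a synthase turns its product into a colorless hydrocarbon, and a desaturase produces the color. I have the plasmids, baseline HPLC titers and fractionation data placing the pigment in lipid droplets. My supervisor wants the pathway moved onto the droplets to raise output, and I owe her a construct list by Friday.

My instinct is to tag everything for channeling. But anchored proteins appear to compete for room, so two marginal fusions could displace the one that matters and leave me with much less pigment. I also couldn't separate that from a tag ruining an enzyme. I will begin with one anchor per strain.

Which enzyme gets it? I need to rank substrates by preference for oil. If that were unclear, I would calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correct for ionization at cytosolic pH, and take the most negative. Here the hydrocarbon plainly beats the charged diphosphates, so the desaturase leads.

Its direction may matter too. I will remove one arm from a droplet protein's hairpin to make each oriented anchor, and fuse at a terminus the enzyme tolerates. The hinge, with its proline and positive residues, has to stay or the fusion will remain cytosolic.

My four strains are therefore the parent, desaturase outward, desaturase inward, and transferase outward. Turning the transferase inward would cut it off from its soluble substrates. The middle enzyme is my lowest priority.

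Before trusting titers, I will confirm droplet localization under the microscope. Then I will digest gently prepared lysates with proteinase K and blot, expecting outward cargo to be lost and inward cargo protected. That is only indirect evidence of orientation.

Only fusions that beat the parent get combined, and each combination runs beside both the parent and the best single. I will blot each protein alone and co-anchored. Falling abundance would point to competition, especially if enlarging the droplets with oleic acid recovers some titer.

I should tell her that gains may be only around twofold. The evidence covers few pathways, and some labs see no penalty from co-anchoring, so our own comparison has to settle it.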